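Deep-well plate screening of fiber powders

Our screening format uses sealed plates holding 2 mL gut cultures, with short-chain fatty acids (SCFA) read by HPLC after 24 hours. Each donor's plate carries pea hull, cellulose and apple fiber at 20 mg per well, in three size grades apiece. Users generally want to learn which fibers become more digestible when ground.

A quick ranking by fine-minus-coarse yield would count any physical effect as improved digestibility. Particles with no food value can raise SCFA modestly, and finer grades raise it more.

1. Reserve wells for washed beads in all three grades at 0, 20, 80 and 500 mg, to vary surface without adding food.
2. Fill these wells with 5% glucose medium, and duplicate them at a glucose level giving fiber-like yields. Unfed wells would obscure the effect, whereas a day in abundant sugar need not.
3. Seed every condition at 1% from overnight cultures of at least five shared donors, so comparisons are paired. Incubate anaerobically for 24 hours at 37°C.
4. Model SCFA ~ bead size + bead mass + (1 | donor), looking for increases with heavier loads and smaller diameters.
5. Compare bead and fiber gaps where area, 6 × mass / (density × diameter), is similar. Differences in shape, chemistry and carbon make corrections approximate.
6. Read pH in sterile and inoculated wells and include non-glass beads, since leached alkali can imitate the pattern.

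Not every laboratory sees this effect, so verify it in your plates before adjusting rankings.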